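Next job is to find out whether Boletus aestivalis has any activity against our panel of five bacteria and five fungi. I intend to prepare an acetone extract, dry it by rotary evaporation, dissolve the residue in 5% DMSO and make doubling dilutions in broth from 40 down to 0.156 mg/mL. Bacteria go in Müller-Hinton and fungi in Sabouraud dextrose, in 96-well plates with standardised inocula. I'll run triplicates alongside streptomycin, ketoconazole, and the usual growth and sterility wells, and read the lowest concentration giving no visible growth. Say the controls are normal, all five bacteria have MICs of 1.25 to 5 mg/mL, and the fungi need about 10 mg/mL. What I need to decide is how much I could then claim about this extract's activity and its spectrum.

My first thought is whether the DMSO could be doing the inhibiting, since several percent can slow microbes, especially fungi. Even if the 40 mg/mL well contains the full 5%, doubling dilutions in broth reduce the solvent along with the extract. That leaves at most 1.25% at the fungal endpoint and about 0.16–0.63% at the bacterial endpoints. Preventing visible growth generally takes several times the highest of those levels. A slight contribution in a sensitive fungus is possible, but DMSO is very unlikely to explain these MICs. A matched solvent row would document that cheaply.

Acetone is the other solvent, but it is very volatile, so a properly dried residue should carry far too little to matter after dilution. Evaporation may lose volatile constituents, and extraction leaves many water-soluble ones behind, which simply means that my claim belongs to this particular extract.

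Then I consider the residue in the wells. Fatty acids and sterols may dissolve poorly in 5% DMSO, stick to polystyrene or bind broth components, while pigment and precipitate can obscure growth. Those effects would mostly make the extract look weaker, and cloudiness would have to mislead me across several dilutions to alter the broad conclusion. Extract-only wells would help with reading. Sabouraud broth is also more acidic than Müller-Hinton, so I wouldn't interpret the two- to eightfold gap as firm evidence of antibacterial selectivity.

I could claim that the crude acetone extract inhibits all ten tested organisms in vitro, with MICs of 1.25–5 mg/mL for the bacteria and about 10 mg/mL for the fungi. That is broad but weak activity across this panel, with the bacteria more susceptible under these conditions. It would not establish killing, an active compound or therapeutic usefulness, but the growth inhibition can reasonably be attributed to the extract.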